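Dear Mira,

Can removing a binding site improve binding? In talin, a protein that folds back on itself, deleting a proven binding domain can increase the partner captured, possibly because the molecule opens and exposes other sites. A deletion changes the behaviour of whatever stays behind. Now to your project.

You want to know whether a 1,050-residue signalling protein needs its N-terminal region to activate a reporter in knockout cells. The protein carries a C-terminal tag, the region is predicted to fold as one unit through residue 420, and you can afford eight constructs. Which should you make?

Any cut short of 420 leaves part of a fold attached, and leftover structure can suppress an otherwise capable protein. Your C-terminal portion, like talin's other sites, might work only when freed. Here, though, your own cut could create the obstruction, making a dispensable region look essential.

Function can return as a truncation lengthens, so several dead partial deletions cannot establish a requirement, even with normal immunoblots. Spend three constructs on complete removal, starting near residues 425, 440 and 455. Use four for shorter cuts and one for the N-terminal region alone. Express activity as a percentage of wild type, with an empty-vector control sensitive enough to reveal weak recovery. If a complete deletion works in independent isolates, call the region dispensable in this assay and report any reduction.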